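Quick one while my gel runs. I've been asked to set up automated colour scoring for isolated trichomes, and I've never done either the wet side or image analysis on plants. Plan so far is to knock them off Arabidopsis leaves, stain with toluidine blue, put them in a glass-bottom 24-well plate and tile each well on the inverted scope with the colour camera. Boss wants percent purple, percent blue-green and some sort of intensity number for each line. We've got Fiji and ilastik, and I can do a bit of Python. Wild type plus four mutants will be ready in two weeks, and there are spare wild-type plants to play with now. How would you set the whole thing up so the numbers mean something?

Start by getting the staining reliable on your spare wild type. Undamaged trichomes can be slow to take up toluidine blue, so you could end up scoring breakage or permeability instead of wall chemistry.

Vortex about 1.5 g of leaves in 15 ml PBS with 50 mM EGTA and 50 mg fine glass beads, in four 30-second bursts. Keep the method, speed and duration identical for every line. Vortexed trichomes mostly stain within minutes, probably because they get injured, whereas gently stirred ones need about an hour. Remove the leaves, then collect and wash the trichomes on a 100 µm strainer. Start with 0.05% dye at pH 4.4, followed by three rinses. Try 5, 30, 60 and 120 minutes, check the mutants when they're ready, and adopt one time at which the stained fraction has levelled off in all lines. If cells stay pale, compare no pretreatment, 70% ethanol for 30 minutes and 0.1% Triton X-100, choosing the mildest that stains intact cells evenly. If none does, deliberately fragment every sample. Include stem sections, which should give purple pith and blue-green xylem.

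Plate sparsely in equal volumes of buffer, let the cells settle and image at 4x or 10x at a fixed time after staining. Lock the lamp, exposure, gain and white balance, turn gamma off and save TIFFs. Take a blank image for flat-field correction, and avoid the well edges, where the meniscus distorts the lighting.

Train ilastik on trichome, debris and background across all lines, including pale cells so they aren't silently dropped. In Python, discard clumps, flag broken cells and measure hue and optical density, which is minus log10 of sample over blank. Set fixed hue cutoffs from the stem controls and an unstained cutoff from undyed trichomes. Report percent purple, blue-green and unstained area per cell, with mean red-channel optical density as intensity. Blue-green may well be zero. Check about 100 cells against blind scoring by eye.

For the real run, use at least four independent preps per line and 100 cells per prep, with wild type on every plate and positions randomised. Do statistics on prep means. Before then, run wild type on two separate days to see how large a difference is just noise, and confirm any blue-green result with phloroglucinol before calling it lignin.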